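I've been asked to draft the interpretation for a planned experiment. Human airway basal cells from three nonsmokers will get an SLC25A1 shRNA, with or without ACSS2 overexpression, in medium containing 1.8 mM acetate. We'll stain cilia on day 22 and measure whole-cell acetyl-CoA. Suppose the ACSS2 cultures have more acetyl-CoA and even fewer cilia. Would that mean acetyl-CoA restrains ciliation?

I notice that this comparison changes a molecule's origin along with its amount, and then credits everything to the amount. That is unsafe wherever two pathways make the same thing. Their outputs probably can have different uses, and forcing one pathway may do damage of its own.

We would be boosting the acetate pathway while the citrate-ACLY pathway stayed short. I could end up calling acetyl-CoA an inhibitor when differentiation actually needs it from citrate.

In fact, the supposed result is the one to expect in these cells: ACSS2 lifts the total, yet with acetate it aggravates the knockdown defect. I can't treat it as a replacement for the lost supply.

I'll propose adding SLC13A5, since basal cells have almost none of this citrate importer, with and without citrate, and confirming uptake by measuring intracellular citrate. The pair should bring ciliation partway back. I'll also ask for ACSS2 in cells without knockdown, to reveal harm from the bypass itself, and for a lower-acetate medium in both backgrounds, because 1.8 mM may already be saturating.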